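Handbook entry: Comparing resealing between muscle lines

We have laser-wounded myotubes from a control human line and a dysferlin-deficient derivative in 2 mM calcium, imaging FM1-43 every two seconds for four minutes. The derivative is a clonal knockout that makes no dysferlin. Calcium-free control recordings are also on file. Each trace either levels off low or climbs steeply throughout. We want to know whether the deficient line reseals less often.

These curves arise because dye enters through the wound and lights up internal membranes until the hole closes. After partial knockdown, uneven residual protein probably blurs this signal, and about half the traces can be unclassifiable. That case calls for mapping cells on gridded glass and scoring their presence an hour later, with annexin shRNA added after differentiation starts if it blocks fusion. This clone has no residual protein to vary, and its traces separate cleanly, so use the ordinary analysis.

1. Set boundaries from controls with and without calcium, because these show success and failure on our microscope.
2. Call low plateaus repaired and large continuing rises unrepaired, because resealing stops dye entry.
3. Compare the unrepaired fraction between lines across independent experiments, because cells sharing a dish are not independent replicates.
4. Plot every trace in each new batch to check that the separation persists, because experience with these readouts differs between labs.

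These recordings need no later attachment count.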